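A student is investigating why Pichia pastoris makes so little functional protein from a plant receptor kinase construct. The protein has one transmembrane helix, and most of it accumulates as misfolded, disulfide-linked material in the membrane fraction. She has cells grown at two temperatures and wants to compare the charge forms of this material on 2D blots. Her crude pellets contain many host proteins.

**1. Most people would first clean these pellets with Triton X-100. Why should she avoid that?**

Triton can turn membrane-embedded aggregates into larger ones that resist even reducing focusing buffer, probably because exposed transmembrane segments stick together. Most of her kinase could sediment during clarification, leaving an unrepresentative remnant for the blots.

**2. How should she prepare them instead?**

She should skip washing or use detergent-free lysis buffer. Membranes from 1 g of cells then go straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. After an hour of mixing at room temperature, she spins at 16,000 × g for 45 minutes at 20°C and focuses the supernatant with 0.5% ampholytes.

**3. How can she tell whether it worked?**

The evidence covers very few proteins, so she must check hers at both growth temperatures. She boils each final pellet in 4% SDS with DTT and immunoblots equal proportions of supernatant (S) and pellet (P). Recovery is S/(S + P).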